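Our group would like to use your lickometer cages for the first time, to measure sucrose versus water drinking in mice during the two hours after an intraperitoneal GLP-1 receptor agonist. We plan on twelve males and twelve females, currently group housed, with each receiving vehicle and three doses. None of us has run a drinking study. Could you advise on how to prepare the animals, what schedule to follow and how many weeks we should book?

Book six weeks if all 24 mice can run at once, which covers this schedule with a spare week. With fewer cages, run sex-balanced batches and allow extra time.

- In week one, handle the mice and introduce them individually to the cages, including an overnight exposure to water and 2% sucrose. They can otherwise stay group housed, but watch reunited males for fighting.
- In weeks two and three, run daily two-hour sessions from lights off, without water deprivation, alternating sucrose sides. Record four stable uninjected sessions, then inject vehicle before every session. Unfamiliar injections can raise water intake and so lower preference, even in well-handled mice. This is less certain in females and at 2%, so check each sex. Proceed once water on injected days is back in its uninjected range for about three sessions and sucrose licks vary by less than about 20% between days.
- In weeks four and five, give the four treatments in a Latin square within each sex, three to four days apart, at 5 to 10 mL/kg. Continue daily vehicle sessions between doses, since gaps may let the water response return, and confirm a return to baseline.

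That spacing suits exendin-4. For semaglutide, allow at least a week between doses and book eight weeks.

Pilot the doses in spare mice, because a high one can abolish drinking and make preference meaningless. These drugs also reduce water intake, so analyze each spout separately, remove food consistently during sessions, and weigh bottles to verify the lick counts.

Pairing sucrose with the drug can condition a taste aversion. Prior sucrose exposure reduces this, but if baselines keep falling, switch to separate dose groups.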